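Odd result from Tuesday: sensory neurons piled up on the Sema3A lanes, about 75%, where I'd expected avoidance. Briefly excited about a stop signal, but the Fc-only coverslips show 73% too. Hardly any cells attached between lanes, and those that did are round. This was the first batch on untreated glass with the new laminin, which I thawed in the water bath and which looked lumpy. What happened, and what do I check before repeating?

Your laminin coat almost certainly failed. With 73% on Fc alone, there's no evidence of a Sema3A effect, and the few round cells between lanes suggest that the neurons simply stuck wherever they could. Laminin gels when thawed warm, so the lumps probably held most of the protein. Untreated glass also coats poorly, and the printed lanes probably offered the only usable surface.

Discard that aliquot and thaw another slowly on ice or at 4°C, checking that it's clear. Go back to your previous glass preparation, or acid-wash and coat with 0.1 mg/ml poly-D-lysine, rinsing well. After printing, apply laminin at 10 to 20 µg/ml, diluted in cold PBS, for two hours at 37°C, and don't let it dry.

Before repeating, compare treated and untreated glass with properly thawed new laminin, and include the old lot if any remains. Spare neurons should spread and start neurites overnight. Failure only on untreated glass implicates the surface, while failure only with the new laminin means changing lots. An anti-laminin stain on a patterned coverslip will show whether the gaps are coated.

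Return to Sema3A once Fc controls sit near 50%, assuming equal lane widths, with healthy cells on both lanes. If avoidance is still missing then, test the Sema3A in a growth cone collapse assay on NGF-grown sensory neurons.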